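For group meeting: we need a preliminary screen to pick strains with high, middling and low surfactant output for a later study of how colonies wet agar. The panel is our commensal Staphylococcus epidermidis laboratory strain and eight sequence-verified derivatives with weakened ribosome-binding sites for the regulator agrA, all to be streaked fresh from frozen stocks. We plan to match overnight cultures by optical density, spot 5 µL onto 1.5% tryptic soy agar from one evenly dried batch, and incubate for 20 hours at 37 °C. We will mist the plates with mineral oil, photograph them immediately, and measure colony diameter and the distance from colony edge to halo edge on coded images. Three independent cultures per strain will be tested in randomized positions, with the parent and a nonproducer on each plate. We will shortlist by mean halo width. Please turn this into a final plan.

We need weaker AgrA translation to lower production of phenol-soluble modulins, those peptides to move beyond the colony, and the oil droplets to change shape where they arrive. The first connection is fairly secure, because AgrA activates the modulin genes directly and a 20-hour colony should be dense enough for quorum sensing. We are less sure that our parent makes a visible halo, since laboratory strains can lose agr activity and the peptides may not travel far. But the parent and nonproducer on every plate will expose that overnight, and a separate pilot would take just as long to tell us the same thing.

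Could the middle class be missing? The agr circuit feeds back on itself, so graded ribosome binding could give mostly on and off strains. That is a real risk, though eight derivatives give us a reasonable chance of intermediates, and screening them is how we find out. Three independent cultures should also reveal whether a middling mean comes from consistently middling halos or from erratic switching.

Might growth masquerade as output? We are matching inocula, measuring from the colony edge and recording diameter, so a grossly poor grower should be apparent. Agar moisture could shift halo width, but one evenly dried batch and randomized positions keep it from favouring any strain. Immediate photographs limit droplet changes, coding protects our judgement of faint edges, and fresh streaks leave little time for spontaneous agr mutants to take over. Halo width probably won't be proportional to the amount of peptide, but we only need an ordering, and activity on agar is what the wetting study cares about.

We will run the screen as written, spotting 5 µL from three density-matched cultures per strain with both controls on each plate, incubating for 20 hours at 37 °C, then misting, photographing and measuring coded images. Mean halo width will give us the shortlist of high, middling and low producers.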